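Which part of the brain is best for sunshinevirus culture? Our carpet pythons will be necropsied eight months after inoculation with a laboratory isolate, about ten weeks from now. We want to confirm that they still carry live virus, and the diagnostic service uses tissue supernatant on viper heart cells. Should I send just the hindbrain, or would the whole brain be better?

Send liver and kidney instead, pooled or in separate containers. That far into infection, carpet python brain fails to yield virus in routine culture, even though it is the organ with the most consistent lesions. Liver and kidney often yield it in inoculated animals like yours.

Use your remaining ten weeks as well. Take an oral-cloacal swab from each snake every week into 3 mL of sterile phosphate-buffered saline. Have the loads measured by quantitative PCR, and submit the high ones for culture, passing the fluid through a 0.45 µm filter to limit contamination. These swabs can give you virus from animals whose organs later give none, although they have not been tested head to head with same-day tissues.

Even liver and kidney miss some infected snakes, so don't read a negative as clearance. Keep the brain for histology, PCR and viral staining, start swabbing this week, and ask the service to culture liver and kidney at necropsy.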